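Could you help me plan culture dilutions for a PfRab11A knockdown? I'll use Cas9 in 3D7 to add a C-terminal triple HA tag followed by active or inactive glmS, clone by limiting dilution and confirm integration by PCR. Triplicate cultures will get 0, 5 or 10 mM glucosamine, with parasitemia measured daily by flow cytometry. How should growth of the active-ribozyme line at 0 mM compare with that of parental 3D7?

My starting point is that glmS is largely quiet without added glucosamine, so tagged lines usually grow like their parent. Some basal cleavage or an altered 3′ untranslated region can lower expression, but that alone is usually tolerated.

However, the standard HA-glmS design assumes that the protein can spare its C terminus, and Rab11A is a poor fit. Rabs attach to membranes through geranylgeranyl groups added to cysteines at or very near that end. Triple HA puts roughly 30 or more residues beyond them. Rab prenylation machinery tolerates short extensions, so I can't assume a complete block, but a tag this long is likely to compromise lipidation or targeting. Rab11A is considered essential in blood stages, and the haploid parasite has no second copy to compensate. Both the active and inactive glmS lines would carry this defect, so comparing them with each other could hide it.

I therefore wouldn't plan on parental growth at 0 mM. I expect difficulty recovering correctly edited clones, or slow growth in those recovered. Any normally growing clone needs checking for a retained wild-type copy or loss of the tag, as well as membrane association of the tagged protein, since junction PCR alone won't settle this.

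I would put HA at the N terminus, or omit it, keep the native cysteines and stop codon, and place glmS in the 3′ untranslated region. That line should grow close to 3D7, roughly five- to eightfold per 48 hours. I would start near 0.1% parasitemia for two cycles and set later dilutions from its measured rate.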